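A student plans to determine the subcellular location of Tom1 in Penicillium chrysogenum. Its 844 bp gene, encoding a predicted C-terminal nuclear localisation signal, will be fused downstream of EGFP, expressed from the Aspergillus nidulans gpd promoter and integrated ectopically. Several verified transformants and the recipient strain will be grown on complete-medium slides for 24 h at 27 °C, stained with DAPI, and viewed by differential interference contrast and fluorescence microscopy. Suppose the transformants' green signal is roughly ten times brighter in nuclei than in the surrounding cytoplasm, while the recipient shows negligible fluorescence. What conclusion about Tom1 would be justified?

The first thing to weigh is whether EGFP could give this picture by itself. At about 27 kDa it diffuses through nuclear pores, so free tag, including any cleaved from the fusion, would appear in nuclei. But diffusion produces roughly equal concentrations on both sides of the envelope, with nuclei sometimes looking modestly brighter because cytoplasmic organelles exclude the protein. To explain your result, the tag would have to concentrate about tenfold, and EGFP has no targeting signal or nuclear binding activity that would do this. Cleavage would tend to reduce the contrast. An 844 bp gene also encodes at most about 30 kDa of protein, making a fusion of up to roughly 57 kDa that should diffuse through the pores more slowly than the free tag. Such strong enrichment points to import or retention conferred by Tom1.

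The other consideration is that the gpd promoter drives strong, constitutive expression, which may differ from the native level and timing. Overexpression can saturate transport or retention sites, but it would be unlikely to create tenfold nuclear enrichment of a normally cytoplasmic protein, particularly when the observed location agrees with a predicted targeting signal. Placing EGFP at the N terminus leaves that C-terminal signal available, and agreement among several transformants argues against an integration-site effect. The dark recipient takes care of autofluorescence.

With the green signal coinciding with DAPI, your student can conclude that EGFP–Tom1 is predominantly nuclear in hyphae under these growth conditions, and that Tom1 is very likely a nuclear protein. This is consistent with the predicted localisation signal being functional, although showing that this particular sequence is responsible would require mutating or deleting it. The images alone do not establish what Tom1 does in the nucleus.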